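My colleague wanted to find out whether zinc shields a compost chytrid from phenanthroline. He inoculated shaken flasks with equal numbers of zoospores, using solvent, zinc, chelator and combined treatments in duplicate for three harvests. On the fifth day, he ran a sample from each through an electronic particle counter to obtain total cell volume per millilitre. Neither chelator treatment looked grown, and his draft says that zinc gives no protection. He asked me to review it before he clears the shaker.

Keep the flasks, move their cells into plain medium, and repeat the measurement after about four more days. The counter registers particle size, and a spore held in arrest can be as small as a dead one. Zinc could have saved many spores without changing today's total volume.

Gently centrifuge every culture and resuspend it in the same volume, with no chelator or added zinc. Treat the chelator-only flasks exactly like the others, because regrowth counts as protection only if it exceeds theirs. Take a count straight afterwards to check for losses. At the end, look for sporangia microscopically, since precipitate also registers as particles and clumps can distort counts.

Within each harvest, subtract chelator-only cell volume from combined-treatment volume on days 5 and 9. A consistent advantage confined to day 9 would show that zinc preserved recovery, possibly just by binding phenanthroline. Matching regrowth calls for a stronger dose, while none calls for gentler exposure.

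Such late rescue is not established for most chytrids. Until he checks, the draft should claim only that zinc did not restore growth during treatment.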